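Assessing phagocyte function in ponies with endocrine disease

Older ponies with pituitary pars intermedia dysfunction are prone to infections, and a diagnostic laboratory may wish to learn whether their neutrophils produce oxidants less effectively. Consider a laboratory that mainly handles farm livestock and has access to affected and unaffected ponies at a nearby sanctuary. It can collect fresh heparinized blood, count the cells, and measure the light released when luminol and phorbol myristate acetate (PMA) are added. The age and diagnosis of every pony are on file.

Record the light for at least 90 minutes, and make sure that it has begun to decline before stopping. Ponies are horses, and equine whole blood exposed to about 0.9 µM PMA at 37.5 °C is brightest at around 50–60 minutes. Several other mammals, including pigs and deer, are reported to peak at 10–15 minutes. A half-hour routine designed for them would show only the ascending part of a pony's curve. Both height and area would come out too low, and cells that were simply slow could be judged defective. No later calculation can reliably recover the missing portion.

Set up the reaction within 30 minutes of collection, keeping part of the draw for a neutrophil count. To 90 µl of 10⁻⁴ M luminol, add 10 µl of blood and 10 µl of 10⁻⁵ M PMA. A companion tube receives buffer instead of stimulant. Incubate the pair at 37.5 °C, protected from light, and measure them at intervals of 5 minutes.

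Run a few affected and unaffected ponies ahead of the rest, prolonging the measurement if any maximum lies close to the final time point. This precaution matters because knowledge of the equine time course is sparse, and the delay may owe something to assay conditions as well as species. Repeat it whenever the species, temperature or PMA dose changes, and do not presume the same timing for purified neutrophils or another activator.

Settle the statistics before collecting the main data. Convert readings to light per neutrophil, so that cell abundance is not mistaken for activity. Fit a mixed model to the entire time series, with disease group and time as predictors, a random intercept for each pony, and autoregressive errors. Use AIC or BIC to assess age, which may raise output per cell. Finally, present peak height and area as supporting summaries, remembering that they are strongly correlated.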